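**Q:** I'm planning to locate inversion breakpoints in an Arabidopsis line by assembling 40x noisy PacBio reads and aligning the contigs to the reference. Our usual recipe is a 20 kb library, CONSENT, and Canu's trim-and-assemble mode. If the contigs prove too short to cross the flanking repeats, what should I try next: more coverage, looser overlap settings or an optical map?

**Top answer:** All three keep an arrangement in which one program picks up another's half-finished work. If information is lost at that transfer, the symptoms resemble inadequate data, and adding more may leave the fault untouched. Your transfer is from CONSENT to Canu, whose filters possibly reject the errors that remain. You could end up buying sequence to bridge repeats that your reads already span.

First rerun Canu from raw reads, and preferably make that your default. Bypassing its correction with CONSENT can cost roughly 13- to 30-fold in NGA50 and a third of the assembly at this size, despite looking harmless on small genomes. Loosening the filters is an untested fix.

Next try miniasm, which may assemble those same corrected reads well. Correction can sometimes splinter its contigs too, so compare with raw assembly followed by polishing, checking total length, base accuracy and whether contigs cross your breakpoints.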